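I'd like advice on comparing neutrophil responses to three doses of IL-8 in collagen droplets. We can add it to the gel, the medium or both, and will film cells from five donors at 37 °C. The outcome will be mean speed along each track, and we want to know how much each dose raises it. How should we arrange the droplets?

The natural arrangement, equal IL-8 on both sides, is a supposedly neutral condition that may have some activity of its own. That matters when the activity is subtracted from a test result, as when a "neutral" RNA insert suppresses splicing and makes real suppressors look inert. In chemotaxis assays, equally dosed droplets can show slight outward drift, possibly from adsorption to collagen, and deducting it could remove real directional signal.

That error requires a directional outcome with the dosed droplet as its zero. Your outcome is speed, and the dosed droplet is your treatment.

Go ahead in the usual way. Put each dose equally into gel and medium, with an IL-8-free droplet for every donor. At one fixed frame interval, divide mean step length by that interval, then subtract the IL-8-free speed from each dose's speed.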